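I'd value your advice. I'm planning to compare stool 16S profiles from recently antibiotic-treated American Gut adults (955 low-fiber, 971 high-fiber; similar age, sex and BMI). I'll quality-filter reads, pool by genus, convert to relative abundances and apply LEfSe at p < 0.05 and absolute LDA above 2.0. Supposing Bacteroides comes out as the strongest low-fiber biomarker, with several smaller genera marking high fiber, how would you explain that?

Because proportions sum to one, the first question is whether Bacteroides could rise simply because other genera fall. As a rough illustration, take it as 25% of reads. If several small genera together gained two percentage points with high fiber, passive dilution would lower it by only about half a point. Producing a four-point gap would require other organisms to add nearly a fifth to the whole community, which a few minor genera are unlikely to do. In the reverse direction, Bacteroides rising from 25% to 29% would depress everything else by about 5% of its own value. That could explain a very slight secondary marker, but not a difference of 20–50%.

The score also needs sizing. With the usual scaling to one million, an LDA of 2 corresponds to a difference of only roughly 0.01–0.02 percentage points, whereas a few points gives a score near 4. Abundant genera therefore rank highest most easily, and the strongest marker need not have the largest fold change.

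Finally, these samples spend days in the mail, enough for Enterobacteriaceae to multiply and dilute other taxa. To create a four-point Bacteroides gap, blooms would have to occupy roughly 15% more of the reads in the high-fiber group. Shipping is unlikely to track diet that closely, although removing known bloom sequences is a sensible check.

The likeliest explanation is therefore a real dietary association in community composition. Bacteroides species are flexible feeders that can use host mucus glycans, tolerate bile and often recover quickly after antibiotics, so they compete well when plant substrate is scarce. More fiber supports specialist fermenters, spreading the gain across several smaller genera. The result should be reported as a greater Bacteroides share with low fiber, with fold changes beside the scores, without implying higher absolute counts or proven causation.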